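Ejaculated mouse sperm recovered from the uterus stick to glass by their heads, even in medium containing bovine serum albumin (BSA). About three quarters stick, continuously or intermittently, when fresh, whereas few epididymal sperm do. A motility protocol that relies on albumin to prevent sticking can therefore work well for epididymal sperm and leave most ejaculated sperm unable to swim freely. Watch for this whenever you carry a swimming assay from epididymal to ejaculated samples, or compare the two. The warning sign is a fixed head with a beating tail.

Tethered sperm make almost no net progress. If half stay attached and your software counts them, mean straight-line velocity falls to roughly half the free-swimming value. If it excludes them, you measure only the cells that stayed free. A difference in stickiness can thus pass for a difference in swimming. Sticking declines during incubation in capacitating conditions, but strong attachment is still common after two hours.

One possible explanation for the sticking is that accessory gland secretions coat the sperm and change their surface charge. Uterine fluid carried over during collection could instead be responsible.

A workable remedy is to coat both slides and coverslips with 0.5% (w/v) agarose in purified water and dry them overnight. This allows computer-assisted tracking of both ejaculated and epididymal sperm in chambers about 20 µm deep. Use the same surface and depth for every group you compare, and report the attached fraction alongside the swimming measurements.

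How much sticking the coating removes is uncertain, so check it on fresh ejaculated sperm, since epididymal sperm barely stick anyway. Split one sample, in your usual medium, between your usual chamber and agarose-coated glass at the same depth. Count head-attached cells among about 200 motile sperm on each, and confirm that the tails beat just as vigorously on the coating.

The sticking is established for one strain in one medium on glass. With other strains, species, collection or washing methods, albumin preparations, plastics or commercial chambers, run the same check before trusting albumin to keep sperm free.

If you need to measure free swimming in ejaculated sperm, start with agarose-coated slides and coverslips, and collect your data only on a surface where you have seen that few fresh cells stick.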